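Dear student,

Five minutes of shaking with tiny ceramic beads can decide whether RNA from sputum comes out clean. Without it, bacterial DNA survives the column meant to remove it, probably because a buffer that bursts human cells leaves tough bacteria whole. The general point is that a treatment acts only on what has been exposed to it, and the rest looks resistant. That brings me to your project.

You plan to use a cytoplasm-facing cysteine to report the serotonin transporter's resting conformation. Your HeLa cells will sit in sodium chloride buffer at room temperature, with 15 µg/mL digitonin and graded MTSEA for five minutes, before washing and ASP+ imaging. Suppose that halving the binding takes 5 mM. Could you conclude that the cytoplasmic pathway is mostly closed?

You also rely on a gentle treatment to expose something enclosed, so apparent resistance may belong to the wrapping. Your plasma membrane stands where the bacterial wall does, digitonin is the lysis buffer, and MTSEA is the column that misses its target. Restricted entry would raise the IC50 and lower the calculated rate, and you would credit the protein with a closure that belongs to the cell. Unlike the bacteria, though, your membranes must stay fit to image.

Please don't trust MTSEA's supposed permeancy. At this digitonin dose, even 5 mM can leave transporters unmodified. Repeat the curve at doses from zero to past 25 µg/mL, each against reagent-free cells given equal detergent. Take the lowest at which inhibition is maximal and ASP+ still binds at the membrane. Only there should you calculate k = ln(2)/(t × IC50), in seconds and molar units, and compare conformations.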